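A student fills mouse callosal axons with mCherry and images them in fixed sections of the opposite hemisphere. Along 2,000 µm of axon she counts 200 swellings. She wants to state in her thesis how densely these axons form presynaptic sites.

**What has she measured?**

She has a raw varicosity density of 0.10 per µm. Even large swellings can lack synapses, and synapses between swellings are missed.

**How does she obtain bouton density?**

She multiplies by p / s, using correlated electron microscopy to measure p, the synaptic fraction of swellings, and s, the optically detected fraction of presynaptic sites. Labs' results differ, so borrowed values need this check too.

**What if she cannot calibrate?**

She reports raw density with a labelled sensitivity range. Assuming, for illustration, p = 0.6–0.95 and s = 0.75–1 gives about 0.06–0.13 per µm.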